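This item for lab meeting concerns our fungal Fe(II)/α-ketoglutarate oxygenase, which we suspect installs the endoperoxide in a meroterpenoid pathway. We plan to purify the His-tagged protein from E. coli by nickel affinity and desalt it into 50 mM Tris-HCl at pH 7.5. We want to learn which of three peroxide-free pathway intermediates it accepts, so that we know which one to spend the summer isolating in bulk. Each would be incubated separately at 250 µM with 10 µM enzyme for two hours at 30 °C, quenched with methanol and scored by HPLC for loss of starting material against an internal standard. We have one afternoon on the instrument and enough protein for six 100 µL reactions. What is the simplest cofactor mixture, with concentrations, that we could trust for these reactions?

We need iron, α-ketoglutarate and oxygen, so let's see whether anything else earns a place. After nickel purification and desalting, the active site may be empty or partly occupied by the wrong metal. Fresh Fe(II) in modest excess should give us usable enzyme, although it will gradually oxidize in aerated Tris.

Could we omit ascorbate? Complete conversion requires 250/10 = 25 turnovers per enzyme, and uncoupled cycles can strand the iron as Fe(III). Depending on the mechanism, endoperoxide formation may also need an outside reductant to quench the final radical. Without one, a good substrate could look inert, so we should keep it.

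The opposite worry is that iron and ascorbate could cleave the endoperoxide. That would matter if we were collecting product, but we are scoring starting material, and cleavage is unlikely to regenerate it. The intermediates themselves have no peroxide to cleave. They could still be attacked by reactive oxygen from the mixture, or precipitate or stick to the tube. Quenching in the same tube should recover undissolved material, and enzyme-free controls should reveal background oxidation without our adding catalase.

Could anything run out? At one α-ketoglutarate per turnover, 2 mM gives a 2,000/250 = 8-fold excess, leaving room for uncoupling. Oxygen is tighter, because we expect one O₂ to activate the iron and another to form the bridge. That is 2 × 250 = 500 µM, against roughly 230 µM dissolved, before ascorbate takes its share. However, a 100 µL reaction shaken in a 1.5 mL tube has ample air above it and two hours to draw on it.

So let's use the ordinary mixture of 50 µM ferrous ammonium sulfate, 2 mM α-ketoglutarate and 2 mM ascorbate in our Tris buffer, from fresh stocks, with the acids neutralized and the iron added last. We can run each intermediate in duplicate, with two precautions: shake the tubes with that headspace, and give each intermediate a matched enzyme-free control.

I'm fairly confident that this will show clear enzyme-dependent loss of an accepted intermediate, provided our protein is active. That would identify a substrate, though not yet prove endoperoxide formation.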